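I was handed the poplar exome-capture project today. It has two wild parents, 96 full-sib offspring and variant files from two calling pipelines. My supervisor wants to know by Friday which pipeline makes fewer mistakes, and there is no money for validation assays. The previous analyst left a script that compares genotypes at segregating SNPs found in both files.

That script skips invariant positions, where overcalled heterozygotes would pile up as fake SNPs. Capture doesn't change inheritance, so I can infer each well-covered site's cross from the family's heterozygous fraction.

Under 0.2, I'll assume AA×AA and mark every minor-allele carrier wrong. That's the tally I'd otherwise miss. Over 0.8, I'll mark homozygous offspring and heterozygous parents. The mappable remainder splits at minor allele frequency 0.37. Above it I'll mark homozygous parents, and otherwise minor homozygotes and inconsistent parents.

I need four separate totals per pipeline, at quality cutoffs giving equal mappable calls.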